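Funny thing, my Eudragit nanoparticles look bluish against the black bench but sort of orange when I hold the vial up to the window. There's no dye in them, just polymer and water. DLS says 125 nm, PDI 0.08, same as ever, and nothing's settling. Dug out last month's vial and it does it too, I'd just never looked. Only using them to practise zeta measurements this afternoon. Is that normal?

Yes, that's completely normal. It's the Tyndall effect: particles this small scatter blue light much more strongly than red. Against the black bench you see the scattered light, which is bluish. Against the window you see the light that got through, which has lost some blue and looks orange, much like a sunset.

With 125 nm, a PDI of 0.08 and nothing settling, they're fine for this afternoon's zeta practice.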